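A hasty reader would decide that the Rpt2 tail does nothing to hold the yeast proteasome together, since the complex stays stable under challenge when the tail's last residue is removed. Deleting all three docking residues does weaken it. The shorter deletion possibly leaves useful contacts.

The helper protein TAPBPR misleads similarly. Its TN6 mutant cannot bind folded immune proteins, yet in excess still gets them to the cell surface, probably by aiding unfinished ones. Neither mutation amounts to absence.

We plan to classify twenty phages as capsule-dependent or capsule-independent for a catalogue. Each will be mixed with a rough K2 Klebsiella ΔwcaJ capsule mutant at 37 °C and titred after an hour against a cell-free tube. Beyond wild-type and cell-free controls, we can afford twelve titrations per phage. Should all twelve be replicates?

Every classification rests on one lesion being complete, and an incomplete lesion makes the damaged part seem dispensable. Here the capsule stands where the Rpt2 tail stood. Remnants could put dependent phages in the independent column, and replication would only make that error more precise.

Rough, plaque-resistant cells, even ΔwcaJ, can keep high-molecular-weight polysaccharide and take up most of a phage within the hour, probably on that polymer, although similar mutants take up little. Experience elsewhere is inconsistent, so build in a check. Divide the twelve among two different capsule mutants, two times (10 and 60 minutes) and three cultures. Examine each strain's polysaccharide on an alcian blue gel, and withhold the label "independent" wherever binding climbs only on a mutant with large polymer.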